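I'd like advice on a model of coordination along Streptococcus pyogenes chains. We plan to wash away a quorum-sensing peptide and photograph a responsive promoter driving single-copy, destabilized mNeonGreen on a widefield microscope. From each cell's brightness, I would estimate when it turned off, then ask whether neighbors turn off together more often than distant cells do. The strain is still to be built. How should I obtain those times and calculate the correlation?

Each brightness value combines background with reporter made earlier, reduced by decay and division. Your correlation therefore depends first on the degradation tag. With the familiar ASV ssrA ending, at least one S. pyogenes strain is nearly invisible at single copy, so you could end up correlating shared background.

Start with LDD, which keeps growing cells visible. Its cultures lose approximately half their signal within three hours of halted translation, so use untagged mNeonGreen as the stable comparison.

Nobody should assume that individual cells match that rate. Image induced, spectinomycin-sensitive LDD, untagged and promoterless strains at OD620 0.2, add 100 µg/mL spectinomycin or water, and image new samples after three hours. Blocked LDD cells should about halve and remain above background, with blocked untagged cells nearly unchanged. Then confirm with one peptide washout.

Use each cell's time to half its background-subtracted brightness as a coarse, hours-scale measure. Correlate these times by separation along the chain, comparing with shuffled positions and with untagged chains, since neighbors share inherited protein. Fit the model once LDD passes both tests, and otherwise measure transcripts in single cells.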